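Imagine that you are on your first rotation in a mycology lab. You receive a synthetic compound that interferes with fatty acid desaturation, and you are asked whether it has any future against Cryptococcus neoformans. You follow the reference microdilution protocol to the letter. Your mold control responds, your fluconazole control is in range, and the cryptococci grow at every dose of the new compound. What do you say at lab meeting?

You say that you do not know yet. Think about the gas around those cells. Your incubator offered about 0.04% carbon dioxide, and a patient's tissues offer about 5%. Cryptococcus changes its membranes in response, and a compound like yours can go from apparently useless to inhibitory. Your controls only showed that you performed the air assay correctly.

So make the plate twice from one cell suspension, using buffered medium without added lipids. Leave one in air and give the other 5% carbon dioxide. Keep both at 35 degrees for three days. Make sure the pH stayed put and the untreated cells grew well in each, then find the lowest dose that prevents visible growth.

Now divide the air number by the carbon dioxide number. If you keep getting four or more, believe it. Pursue the species if the new potency rivals that against your mold, and set it aside if neither condition works. We know this from very few drugs, so always measure it, and remember that clear wells do not prove a cure.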